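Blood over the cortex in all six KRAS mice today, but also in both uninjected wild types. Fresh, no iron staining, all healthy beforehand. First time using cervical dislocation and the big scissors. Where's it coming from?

It's almost certainly coming from the kill or the dissection. Fresh blood in healthy, uninjected wild types, on the day the method changed, points away from KRAS. The likely sources, in order, are these:

1. Cervical dislocation can tear the vertebral vessels and those around the brainstem, and the heart beats long enough to push blood forward under the meninges. This is usually heaviest around the brainstem and cerebellum, and avoiding dislocation is the fix.
2. Big scissors can crush the back of the skull or tear the dural sinuses, leaving blood along the midline or cut edges. Use them only for decapitation, well behind the skull. Then cut along the sides with fine scissors, tips pointing outwards, and lift the cap with forceps.
3. Blood from the neck can run over the exposed brain. Blot the stump and rinse the head before opening it.

To tell them apart, look through the intact skull as soon as the scalp is off. Blood already there came from the dislocation or decapitation, whereas blood appearing as you cut comes from opening the skull. Anything that rinses straight off with PBS is surface spill.

Next time, if your protocol allows, use terminal anaesthesia and perfuse through the heart with 10 to 20 ml of PBS at about 5 ml per minute, followed by 4% PFA. For fresh tissue, stop after the PBS. Try a wild type first, and alternate genotypes after that. If blood persists, lower the flow and fix the head overnight with the skull partly opened before removing the brain.

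Today's brains are still useful for vessel morphology, but don't score the surface blood as a phenotype. Iron takes a few days to appear, so a negative stain can't exclude a very recent real bleed. Have them read blind against the wild types, looking for blood within the tissue around abnormal vessels, and record the change of method.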